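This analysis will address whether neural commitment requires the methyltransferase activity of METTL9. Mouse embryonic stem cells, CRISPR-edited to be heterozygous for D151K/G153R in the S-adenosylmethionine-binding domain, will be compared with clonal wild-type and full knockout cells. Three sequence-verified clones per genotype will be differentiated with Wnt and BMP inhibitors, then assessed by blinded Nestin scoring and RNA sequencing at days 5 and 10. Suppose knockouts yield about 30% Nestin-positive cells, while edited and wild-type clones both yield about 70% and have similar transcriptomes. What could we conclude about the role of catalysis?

The interpretation rests on what the edit actually removes. D151K/G153R is intended to prevent S-adenosylmethionine binding, but a heterozygous clone still carries a wild-type allele. Even if the mutant protein is completely inactive, the cells should retain roughly half their normal active enzyme. For most enzymes, half is ample, and methylation of substrates may stay close to normal. The mutant would have to suppress the wild-type protein strongly to create a catalytic null, and nothing given suggests that it does.

The substitutions could also do more than block cofactor binding. Introducing two large, positively charged residues into a conserved pocket may destabilise the protein. Here, the wild-type copy would conceal that too, because it supplies any binding or scaffolding functions along with catalysis. The edited cells therefore establish neither that the mutant protein is present nor that it is functional.

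The handling steps are less troubling. Wnt and BMP inhibitors push cells towards a neural fate and could bypass a requirement for METTL9, while editing and cloning can alter differentiation capacity. However, the knockouts fall to 30% under the same inhibitors, and three clones per genotype with clonal controls make a cloning artefact unlikely. The assay can clearly detect loss of METTL9.

The results would show that METTL9 supports efficient neural commitment and that one wild-type allele is sufficient, with no evident dominant-negative effect. They would not show that catalysis is dispensable, because 70% Nestin-positive cells and a normal transcriptome are expected whether or not it is required. The test needs homozygous mutant or mutant-over-null cells, or knockouts rescued with wild-type versus mutant METTL9 at matched levels. Normal protein abundance and loss of substrate 1-methylhistidine should both be confirmed. Commitment near 70% would then support a non-catalytic role, whereas a fall towards 30% would support a requirement for catalysis.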